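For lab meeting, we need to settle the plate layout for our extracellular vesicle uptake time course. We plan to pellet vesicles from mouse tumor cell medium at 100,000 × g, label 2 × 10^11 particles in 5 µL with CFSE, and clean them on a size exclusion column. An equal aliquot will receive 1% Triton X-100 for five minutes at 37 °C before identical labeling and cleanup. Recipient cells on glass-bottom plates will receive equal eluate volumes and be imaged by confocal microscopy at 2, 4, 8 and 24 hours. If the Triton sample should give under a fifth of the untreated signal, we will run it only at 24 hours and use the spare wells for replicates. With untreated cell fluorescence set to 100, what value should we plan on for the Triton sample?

The tempting value is near zero, because Triton dissolves membranes and the column should remove the debris. That requires most of the fluorescence reaching cells to depend on intact vesicles, which has not been measured for this preparation.

Free dye is an unlikely source of trouble, since size exclusion separates it well from large particles. Detergent carryover could injure cells, but Triton micelles are much smaller than vesicles and should mostly elute later. Incomplete lysis is possible in such a concentrated sample, although 1% Triton disrupts most ordinary membranes.

The harder problem is what else is in the pellet. Spinning at 100,000 × g also collects protein aggregates and other nonvesicular particles, and CFSE couples to protein amines without needing a membrane. Such material could survive Triton, elute with the vesicles and be endocytosed. Detergent-resistant vesicle remnants could do the same. The usual diacetate form needs deacetylation to fluoresce, but this gives little protection, because it can occur spontaneously or inside recipient cells. Since lysis precedes labeling, it might even expose additional amines. Loading equal eluate volumes preserves any real loss of material, but does not guarantee that a loss occurs.

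Nothing stated therefore supports a value below 20. A single 24-hour measurement would also be difficult to interpret if it came out high, because vesicles and aggregates may accumulate at different rates.

The layout should assume a Triton value of about 70, meaning the same order as the untreated signal, and keep that sample at 2, 4, 8 and 24 hours. The number is a low-confidence planning judgment, and values from below 20 to above 100 are possible. Confidence is much higher that dropping the early wells is premature. One precaution is worthwhile: a buffer sample taken through Triton, CFSE and the column would help distinguish reagent carryover from detergent-resistant material in the pellet.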